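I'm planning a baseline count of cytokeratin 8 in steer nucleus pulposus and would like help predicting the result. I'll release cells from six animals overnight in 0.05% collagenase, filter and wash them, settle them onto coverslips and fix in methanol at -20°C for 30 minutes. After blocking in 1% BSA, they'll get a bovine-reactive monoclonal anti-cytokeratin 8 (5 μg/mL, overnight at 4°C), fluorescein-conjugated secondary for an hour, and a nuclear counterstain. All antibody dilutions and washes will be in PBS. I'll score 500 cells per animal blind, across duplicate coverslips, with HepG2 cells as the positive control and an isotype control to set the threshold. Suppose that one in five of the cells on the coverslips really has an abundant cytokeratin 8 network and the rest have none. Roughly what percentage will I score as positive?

Cold methanol staining of keratins was established largely on cultured epithelial monolayers. It relies on the solvent reaching each cell, on the filaments remaining after extraction, and on antibody having a clear route to them. HepG2 cells meet these conditions, so the question is whether freshly released nucleus pulposus cells do too.

One possibility is that some cells remain unpermeabilized, particularly as no detergent is used afterwards. To lower the score from 20% to 15%, a quarter of the positive cells would have to exclude antibody almost completely. That is implausible after 30 minutes in methanol, which extracts membrane lipids and precipitates proteins in place. Disc cells have ordinary lipid membranes and no wall, the permeabilization does not reverse in PBS, and insoluble keratin filaments are well preserved.

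The more relevant difference from a monolayer is the matrix. Intact nucleus pulposus is rich in proteoglycan that hinders antibody penetration, and some pericellular material can survive collagenase. Here, however, overnight digestion, filtration and washing remove the bulk of it. Any remaining coat is thin, and the primary antibody has all night to cross it. Some dimming is possible, but an abundant network should still stand well above the isotype threshold. Matrix autofluorescence is likewise unlikely to add many positives, since it appears in the isotype control and does not resemble cytoplasmic filaments. Selective loss during isolation could affect extrapolation to the tissue, but the stated fraction already refers to cells on the coverslips.

The preparation therefore has the properties the method needs, and the expected score is about 20%, or roughly 100 of the 500 cells per animal. Counting variation alone would put most individual results between about 16% and 24%, with the six-animal mean closer to 20%.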